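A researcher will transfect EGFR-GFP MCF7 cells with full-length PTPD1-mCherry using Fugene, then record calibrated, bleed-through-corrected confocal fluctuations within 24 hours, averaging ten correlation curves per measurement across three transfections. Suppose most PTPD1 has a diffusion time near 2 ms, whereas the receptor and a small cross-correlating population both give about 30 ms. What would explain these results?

The results suggest two pools of PTPD1, one cytosolic and one travelling with the receptor. Assuming a beam radius of about 0.25 µm, 2 ms corresponds to roughly 8 µm²/s, reasonable for a large cytosolic protein, and 30 ms to roughly 0.5 µm²/s, in the range for a membrane protein.

Could mCherry itself create the slow pool by aggregating or sticking to cell structures? It is monomeric and adds only about 27 kDa to a protein of about 130 kDa, as GFP would, lengthening the diffusion time by perhaps 5–10%, far short of fifteenfold. Even if some did aggregate, slow movement alone would not generate cross-correlation. Red and green molecules must cross the focus together, and bleed-through has been corrected. The tag would therefore have to attach to EGFR or its carriers, which there is no reason to expect.

The two-pool explanation holds. Most PTPD1 diffuses freely in the cytoplasm, while a small fraction associates, directly or indirectly, with membrane-bound EGFR and shares its slower motion.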